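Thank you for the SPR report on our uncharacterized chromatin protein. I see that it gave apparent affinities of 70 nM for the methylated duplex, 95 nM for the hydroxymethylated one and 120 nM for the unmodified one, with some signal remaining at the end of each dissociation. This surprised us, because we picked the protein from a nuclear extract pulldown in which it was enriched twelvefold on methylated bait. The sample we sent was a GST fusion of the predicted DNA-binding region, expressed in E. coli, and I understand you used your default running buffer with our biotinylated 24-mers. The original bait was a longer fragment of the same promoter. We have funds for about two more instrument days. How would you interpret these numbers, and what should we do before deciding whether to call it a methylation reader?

These numbers show DNA binding, but no convincing methylation preference, since differences under twofold mean little here. My best bet is that the setup masks selectivity. GST dimerizes, encouraging avidity and rebinding that would explain the lingering signal, and default buffer lacks competitor and may have too little salt to suppress nonspecific binding.

Alternatively, the 24-mer may omit the relevant CpGs, the construct may lack a necessary region or modification, or a partner may have carried your protein onto the bait.

Before booking more time, cleave off the GST and isolate the monomer by gel filtration. Run gel shifts with methylated and unmethylated versions of both the 24-mer and the original bait, titrating poly(dA-dT) from about 5 to 100 ng/µL. If only the long bait shows selectivity, redesign the oligos.

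Spend day one on sparse surfaces, around 20 to 50 RU of DNA, at 50 µL/min or faster, comparing 150, 300 and 400 mM salt with and without competitor. Some multivalent constructs, such as tandem GST-MBD1, can need 300 to 400 mM to show a preference. This does not hold everywhere, so check both fusion and monomer, going up to several micromolar protein because salt weakens binding. Include a known reader, such as the MeCP2 MBD. Use day two for replicate titrations on all three duplexes.

I would call it a reader given a reproducible preference of roughly fivefold or more, supported by gel shifts. Otherwise, repeat the pulldown with purified full-length protein, with and without extract. Selectivity that requires extract points to a partner or modification.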